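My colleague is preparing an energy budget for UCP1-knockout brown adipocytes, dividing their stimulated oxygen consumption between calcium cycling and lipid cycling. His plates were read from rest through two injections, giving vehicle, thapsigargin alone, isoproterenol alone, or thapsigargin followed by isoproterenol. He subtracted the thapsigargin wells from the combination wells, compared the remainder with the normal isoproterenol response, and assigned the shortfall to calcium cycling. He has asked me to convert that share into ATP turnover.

The share needs recalculating before it is converted. Subtracting thapsigargin-only wells assumes that the drug and agonist effects add together. However, thapsigargin can increase resting respiration while stimulated cells reach their usual peak. His budget would then credit calcium cycling with a shortfall produced entirely by subtraction. Injecting the inhibitor last would not repair that assumption.

He can use the existing traces. For the isoproterenol and combination wells, he should take the untreated rate B, the rate just before agonist D, and the peak P. With group means, the candidate share is 1 − (P − B)drug / (P − B)vehicle. The drug's own effect, D − B, should be reported separately.

If P − B matches between groups, these plates give him no calcium-cycling share to convert. That is the expected outcome in these cells, although the evidence is limited and he should check it by SERCA2 knockdown. If P − B falls, he should exclude toxicity and confirm with oligomycin that the response is ATP-linked before we calculate any turnover.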